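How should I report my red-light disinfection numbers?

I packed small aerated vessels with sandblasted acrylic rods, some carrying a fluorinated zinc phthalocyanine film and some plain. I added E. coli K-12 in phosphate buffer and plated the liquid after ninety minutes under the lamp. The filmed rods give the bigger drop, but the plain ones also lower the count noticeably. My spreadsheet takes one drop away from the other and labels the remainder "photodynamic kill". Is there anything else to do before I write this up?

Best answer: Yes, run the filmed rods in darkness, because your spreadsheet may be shortchanging them. Plain sandblasted acrylic can take plenty of cells out of suspension by adhesion. Your film covers that acrylic, and despite being hydrophobic it may hold hardly any. You would then be deducting a loss that never happened in those vessels.

Set up filmed and plain rods with the lamp on and off, at least three vessels apiece, keeping roughness, packing, air, temperature and sampling alike. For each, take L = log10(initial CFU / final CFU). Then use:

Kill = (L filmed, on − L filmed, off) − (L plain, on − L plain, off).

This assumes the losses act independently. If plain rods behave the same either way and filmed rods barely change the count in darkness, virtually all your illuminated drop is photosensitization, however large the plain loss is. Give that loss its own row.

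Low adhesion isn't established for every film. If yours removes many cells in the dark, or you suspect light makes them stick, detach and plate those too, then compare total survivors.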